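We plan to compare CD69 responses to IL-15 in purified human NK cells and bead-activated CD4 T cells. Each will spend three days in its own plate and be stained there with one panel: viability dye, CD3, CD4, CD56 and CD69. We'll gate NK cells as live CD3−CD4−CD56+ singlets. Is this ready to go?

Best answer: Dead cells binding antibody would be most people's worry, but your viability dye covers that.

You are also carrying identity markers into stimulated cultures, and markers can pick out different cells in a new setting. Smooth muscle actin flags activated fibroblasts in injured mammalian hearts, yet marks other cells in surgically injured zebrafish hearts. Likewise, NK cells mixed with activated T cells can acquire CD3 and look CD4-dim, so they escape your gate and need a tracking dye beforehand.

That requires the two populations to meet, though, and yours stay in separate plates through staining. Conventional gating is suitable without that contact. Run it as written, and read NK CD69 from live CD3−CD4−CD56+ singlets.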